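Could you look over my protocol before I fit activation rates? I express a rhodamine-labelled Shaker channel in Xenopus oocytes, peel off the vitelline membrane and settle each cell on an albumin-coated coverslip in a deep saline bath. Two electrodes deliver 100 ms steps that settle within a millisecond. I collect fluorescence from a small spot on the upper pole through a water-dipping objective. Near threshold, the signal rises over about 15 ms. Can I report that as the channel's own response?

Yes, you can fit it as usual. Charging becomes a concern when the light comes from membrane pressed against glass, as in total internal reflection imaging, because current must reach it through a very thin, resistive film. That geometry calls for a hydrated cushion such as high-molecular-weight polyethylenimine. Your spot is on the upper pole, facing open saline, so it follows the voltage your electrodes report. Keep your coverslips, correct for bleaching, average the sweeps and fit exponentials, leaving out the first millisecond while the clamp settles.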